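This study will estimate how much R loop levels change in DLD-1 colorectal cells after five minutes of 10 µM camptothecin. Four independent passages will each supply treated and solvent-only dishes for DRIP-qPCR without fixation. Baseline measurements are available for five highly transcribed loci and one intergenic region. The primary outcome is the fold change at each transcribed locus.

An estimate from cells lysed the moment treatment ends would risk understating induction or missing it entirely. Detergent inactivates poisoned topoisomerase I while the DNA is still cut, and local hybrids probably unravel from those nicks. Because solvent controls carry few trapped complexes, matched handling leaves the bias intact.

The primary analysis will therefore use only cells allowed to reseal. All dishes will be rinsed with PBS, held for 15 minutes in drug-free medium at 37°C, and then lysed with SDS/proteinase K at room temperature.

A hybrid spike-in will be added ahead of immunoprecipitation. We will express locus percent input relative to spike-in percent input, form treated-to-solvent ratios within passages, and report their geometric mean with the exposure and recovery times.

Because the interval is provisional, companion dishes will undergo immediate lysis for comparison, and potassium-SDS precipitation will test whether protein-linked DNA returns near baseline. If it does not, we will adopt the shortest interval that achieves this. Claims about levels at exactly five minutes will rest on ChIP of inactive RNase H1 from directly crosslinked cells.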